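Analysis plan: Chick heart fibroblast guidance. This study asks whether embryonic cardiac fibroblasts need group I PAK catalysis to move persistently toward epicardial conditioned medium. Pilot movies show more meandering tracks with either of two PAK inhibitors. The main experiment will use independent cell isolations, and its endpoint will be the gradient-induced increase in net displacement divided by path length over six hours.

The primary comparison will be PAK inhibitor plus LY294002 against LY294002 alone, provided that this PI3K inhibitor spares the gradient response. Vehicle comparisons cannot suffice, because either PAK drug may turn its target into a scaffold that overdrives PI3K. Evidence is inconsistent across laboratories, with phospho-AKT decreasing in certain cancer lines, so we will first measure phospho-AKT, cortactin rings and spreading in our isolates. After verifying both drugs' action, we will read restored persistence as showing that catalysis is unnecessary under PI3K inhibition, and a residual deficit as supporting a requirement.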